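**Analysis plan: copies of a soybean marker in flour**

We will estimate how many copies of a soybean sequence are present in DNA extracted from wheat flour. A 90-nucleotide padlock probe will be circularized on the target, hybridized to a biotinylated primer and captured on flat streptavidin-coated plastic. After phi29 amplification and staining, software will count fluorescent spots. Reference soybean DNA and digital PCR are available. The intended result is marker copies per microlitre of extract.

**Main risk.** On flat streptavidin slides, products made in ordinary buffer can spread into weak, irregular shapes with multiple peaks, which causes both missed and split counts. Amplifying with 15% PEG 4000 can give about one bright, round spot per captured circle. That efficiency is established for 68-nucleotide circles on one commercial slide with one enzyme supply. With our plastic and longer probe, both the spreading and the benefit need testing.

**Pilot.** Duplicate wells with about 100 fM circles will be amplified with 15% PEG and with none, alongside a blank lacking circles. Acquisition and analysis settings will be identical, and we will examine unprocessed images. An improvement will prompt a titration between 10% and 20%. Poor results in both conditions will prompt checks of ligation, capture, enzyme and coating.

**Capture.** Primed circles will bind for two hours at 37 °C from 40 µl of 5 mM Tris (pH 7.5), 0.5 mM EDTA, 0.05% Tween 20 and 1 M NaCl. The unbound fraction will be retained.

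**Amplification.** Each well will receive 40 µl of phi29 buffer with 15% PEG 4000, or the level selected in the pilot, plus 0.25 mM dNTPs and 8 units of polymerase, for two hours at 37 °C. Compaction oligonucleotides are excluded because they can yield far fewer spots than PEG.

**Counting.** We will stain and image wells with inputs of roughly 1 fM to 10 pM, repeating at greater dilution wherever spots merge.

**Calibration.** Across a dilution series, we will calculate detection efficiency as total spots ÷ (input circles − unbound circles), measuring circles by digital PCR across the ligation junction. Linearity is insufficient, because it can conceal a constant missed fraction. Reference soybean DNA will separately establish ligation efficiency.

**Decision.** If these efficiencies are stable, we will divide counts by the ligation, capture and detection fractions and by the extract volume used. Otherwise, we will withhold absolute copy numbers.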